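Every comparison has two ends, and the end you aren't watching can move. Take fat cells given the calcium pump inhibitor thapsigargin. Their resting oxygen consumption can climb while their stimulated maximum stays put. Subtract the new resting value from that maximum, and you will announce an inhibition that never happened.

Or take collagen, whose repeating spacing can be measured with X-rays. A sugar-derived chemical shortens the initial spacing. Pull treated and untreated fibrils to the same final spacing, and the treated ones show a greater percentage stretch. Both times, the baseline has produced the finding.

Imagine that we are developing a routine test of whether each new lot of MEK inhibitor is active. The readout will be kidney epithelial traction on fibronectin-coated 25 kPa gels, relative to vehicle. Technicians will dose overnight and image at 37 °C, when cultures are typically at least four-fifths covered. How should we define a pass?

Any pass mark relies on the vehicle value, our equivalent of resting respiration or initial spacing, and will mislead if that value shifts. Here, though, growth alone can shift it, so a pre-drug reading won't rescue us. Controls can shed almost two thirds of their traction between 80% coverage and closure, while inhibited cells remain in between throughout. Demand a reduction, and closed cultures could fail a good lot.

An active inhibitor can thus read low or high, and a single matched coverage shows only half its behaviour. Run vehicle and inhibitor together at both 80% and 100%, with equal culture time and exposure. As the pattern is unexplained and thinly documented, first confirm it with a trusted lot in three independent experiments. Then pass lots when controls fall and treated traction stays flat, above noise and with a narrow confidence interval.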